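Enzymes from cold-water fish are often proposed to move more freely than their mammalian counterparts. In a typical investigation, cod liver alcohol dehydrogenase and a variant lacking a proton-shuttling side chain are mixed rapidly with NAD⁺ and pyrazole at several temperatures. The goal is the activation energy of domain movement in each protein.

Customarily, rates at saturating pyrazole go straight into an Arrhenius plot, but the variant's slope may then describe deprotonation after binding. No excess of ligand removes that unimolecular step. Instead, establish that protein fluorescence reports closure, then compare pyrazole with chemically unlike traps, such as trifluoroethanol and caprate, in both proteins at each temperature. Movement that precedes capture must have the same constants whichever trap follows. If the plateaus differ, fit the quickest trap's time courses globally and plot those closing constants, treating the resulting barrier as model-dependent.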